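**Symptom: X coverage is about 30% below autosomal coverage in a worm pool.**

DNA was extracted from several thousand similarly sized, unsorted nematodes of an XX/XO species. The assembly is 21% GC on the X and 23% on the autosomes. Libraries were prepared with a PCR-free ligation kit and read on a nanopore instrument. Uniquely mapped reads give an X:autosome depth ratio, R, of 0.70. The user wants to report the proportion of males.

The usual estimate, 2(1 − R), fails if females give a ratio below 1. That can happen when PCR depletes an AT-richer X. Amplified *Strongyloides ratti* females, with an X about two points lower in GC, can give roughly 0.68, mimicking a largely male pool. Findings vary between labs, so check amplified preparations against known females first.

These libraries were never amplified, so that cause is absent. Apply the ordinary formula: 2(1 − 0.70) = 0.60. Report about 60% males, assuming equal DNA contributions per worm.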